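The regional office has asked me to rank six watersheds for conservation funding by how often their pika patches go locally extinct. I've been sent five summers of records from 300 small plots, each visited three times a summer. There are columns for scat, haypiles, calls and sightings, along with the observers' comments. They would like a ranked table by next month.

An empty plot can still produce a record, because old sign passes for fresh and calls get mislocated. If I trust every entry, one mistake followed by a blank summer looks like an extinction. My ranking could then send money wherever errors are commonest.

So I'll begin with the comments and sort observations one at a time. Fresh scat described as stuck or stacked is unambiguous, as is a confident sighting. Scattered fresh scat is ambiguous, and so are haypiles alone and calls, however direct hearing an animal feels.

Each plot gets one hidden state z per summer, linked between years by colonization and extinction probabilities. Each sign gets a true detection rate p_s and a false one f_s, so its chance of being logged is z·p_s + (1−z)·f_s. Unambiguous entries have f = 0 and force z = 1, which lets me untangle the rates.

Error rates may differ among watersheds, so I'll check that where confirmations allow. I'll rank by posterior extinction probability, with intervals. Without known true occupancy I can't prove accuracy, so I'll see whether the order survives stricter grading and other priors.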